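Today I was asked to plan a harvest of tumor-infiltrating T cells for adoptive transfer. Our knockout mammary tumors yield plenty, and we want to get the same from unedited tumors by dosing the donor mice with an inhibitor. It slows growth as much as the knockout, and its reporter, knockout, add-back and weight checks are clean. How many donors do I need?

I can't borrow the knockout's yield, since dosing exposes the very cells I want to collect. Even with clean checks, acriflavine can halve leukocytes and restrain tumors without T or B cells, whereas Ago2 loss boosts infiltration and relies on those cells. That pattern doesn't appear everywhere, so I need a pilot.

I'll measure day-five CD45+ and T cells per milligram, and test each intervention against its control in normal and Rag2-deficient animals. If recruitment and immune dependence both agree, I'll calculate donors from the drug's own yield. Otherwise, I'll try another inhibitor.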